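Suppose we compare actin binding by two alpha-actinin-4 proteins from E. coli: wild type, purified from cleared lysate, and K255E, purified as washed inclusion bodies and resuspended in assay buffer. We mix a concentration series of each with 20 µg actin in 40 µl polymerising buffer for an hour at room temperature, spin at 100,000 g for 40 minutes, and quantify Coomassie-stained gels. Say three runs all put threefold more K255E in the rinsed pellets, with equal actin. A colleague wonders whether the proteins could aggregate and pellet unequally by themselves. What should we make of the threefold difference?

A cosedimentation assay measures binding only if the test protein stays in the supernatant when actin is absent. The two preparations were selected for opposite behaviour in that respect. Wild type came from the material that remained soluble after centrifugation, whereas K255E came from the material that pelleted. Washing inclusion bodies and resuspending them in assay buffer disperses the particles, but does not generally dissolve or refold them. Particles that can be collected in minutes at roughly 10,000 g will sediment essentially completely in 40 minutes at 100,000 g.

The colleague's concern is therefore easily large enough to explain the result. For illustration, if a quarter of the wild type bound actin and three quarters of the K255E pelleted unaided, the ratio would be threefold with no mutant binding at all. Rinsing would not remove those aggregates, equal actin shows only that the filaments were recovered equally, and three runs would reproduce the same bias.

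The concentration series has a related weakness, because much of the nominal K255E is probably misfolded or inaccessible inside particles. Subtracting an actin-free pellet would leave a small difference between large numbers, with the concentration of functional protein still unknown.

The threefold difference most likely reflects insoluble K255E and cannot be read as tighter binding, although the mutant may really bind more tightly. Spinning each preparation without actin should show most of the K255E in the pellet and little wild type. For a valid comparison, both proteins should be purified in soluble form by the same route, perhaps after expression at 16 to 20°C, and checked for dimers by size exclusion. Each should then be precleared at 100,000 g, quantified afterwards, and titrated with actin-free controls at every concentration, measuring both supernatants and pellets.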